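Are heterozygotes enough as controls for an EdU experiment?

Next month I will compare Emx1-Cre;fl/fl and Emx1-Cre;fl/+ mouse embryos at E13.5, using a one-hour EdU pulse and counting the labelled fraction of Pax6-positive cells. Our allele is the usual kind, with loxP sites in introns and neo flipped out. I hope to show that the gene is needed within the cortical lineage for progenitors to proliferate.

No, you also need fl/fl littermates lacking Cre. At least one allele built like yours, in mouse Lhx5, gives null-like forebrain defects without recombination. Your comparison would misread that as a local effect, and RNA assays could miss it because transcript persists.

Run EdU counts and an antibody stain for your protein on those embryos, beside Cre-negative fl/+ and both planned groups. If they are normal on both, your interpretation holds. If they match the conditional mutants, exclude an inherited deletion by PCR, report the allele as impaired, and drop the cortex-specific claim.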